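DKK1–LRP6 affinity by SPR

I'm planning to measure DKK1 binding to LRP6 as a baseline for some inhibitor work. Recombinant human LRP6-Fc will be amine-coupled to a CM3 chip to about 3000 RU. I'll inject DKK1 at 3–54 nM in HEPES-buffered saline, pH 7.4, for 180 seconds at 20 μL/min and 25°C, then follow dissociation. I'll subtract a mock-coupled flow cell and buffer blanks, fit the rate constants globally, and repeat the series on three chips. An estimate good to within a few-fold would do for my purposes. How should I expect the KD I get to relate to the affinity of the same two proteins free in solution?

If I imagine getting a wrong KD despite clean blanks and three agreeing chips, the cause must be something about the LRP6 surface that every chip shares and the mock cell lacks.

I first think of amine coupling damaging the binding site. LRP6-Fc is large, with many lysines spread over the ectodomain and Fc, so attachment should often spare the DKK1 contacts. Fully blocked molecules would lower Rmax without changing KD. To shift the affinity severalfold, most of the remaining binding would have to come from partly impaired receptors, which seems unlikely.

Next I consider transport and rebinding. From the mass ratio, 3000 RU gives a rough capacity of 500 RU for one DKK1 per LRP6 chain, probably less after coupling. At 20 μL/min, that could slow the apparent association and dissociation. However, both are slowed by a similar factor, so their ratio suffers much less than either rate does. I would include a transport term in the fit.

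I also wonder about bridging, since DKK1 has two regions that bind different LRP6 propellers. A crowded surface could let it span neighbouring receptors and dissociate more slowly. But two-point binding is also available to the same Fc dimer in solution, so only the extra contribution from neighbours counts as error. That would need to dominate dissociation to spoil the estimate. I think a modest tightening is more likely, and making one chip at lower density would reveal a large effect.

I would expect the KD to be in the low nanomolar range and within a few-fold of the solution value for these same constructs, perhaps slightly tighter. That is adequate for an inhibitor baseline. I would go ahead, follow dissociation long enough to see a clear decay, and trust the KD more than the individual rate constants.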